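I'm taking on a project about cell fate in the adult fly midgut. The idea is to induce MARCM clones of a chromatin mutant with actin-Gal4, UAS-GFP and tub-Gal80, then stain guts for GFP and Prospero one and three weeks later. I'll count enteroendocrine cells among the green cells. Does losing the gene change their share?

I need to know that green cells are really clonal. Ovarian follicle cells in one set of these stocks show apparently leaky GFP from stage 6, for reasons still unsettled. That gives me something to check in gut, but no cutoff.

I'll process FLP-free flies identically at both ages, keeping Gal80 dosage equal. Wherever they stay dark, I'll count by GFP. Elsewhere I'll mark clones by nuclear RFP loss. Since damage fakes such clones in ovaries, I'll dissect gently, pipette only fixed guts and reject damaged patches.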